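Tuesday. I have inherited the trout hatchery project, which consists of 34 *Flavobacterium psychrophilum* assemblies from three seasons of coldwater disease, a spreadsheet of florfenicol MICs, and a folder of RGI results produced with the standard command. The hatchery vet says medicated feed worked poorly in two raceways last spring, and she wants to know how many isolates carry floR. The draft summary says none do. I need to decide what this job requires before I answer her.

Ordinarily I would count floR rows in the default output, but that omits anything below CARD's bitscore cutoff. Even a complete floR at 99% identity can fall short and be labelled Loose, so the number of carriers is still unknown. I'll rerun with `--include_loose` and provisionally keep hits with at least 80% identity and 80–120% of reference length, aligned over most of the reference. Then I'll put every assembly through ResFinder, retain imperfect matches, and align any disputed genes myself. Only then will I tell her "not detected" for any isolate.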